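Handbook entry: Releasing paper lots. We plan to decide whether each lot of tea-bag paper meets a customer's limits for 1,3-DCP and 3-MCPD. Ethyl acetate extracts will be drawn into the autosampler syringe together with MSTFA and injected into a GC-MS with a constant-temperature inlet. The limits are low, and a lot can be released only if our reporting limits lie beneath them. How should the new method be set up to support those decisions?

1. Start the inlet near 100 °C. Both compounds respond more strongly there than at the customary 200–250 °C, which sacrifices sensitivity needed for release decisions.
2. Inject one standard with MSTFA in triplicate at 100, 150 and 250 °C. Results differ between labs, so our instrument needs its own comparison.
3. Compare raw peak areas, because ratios to labeled standards conceal lost signal.
4. Adopt the temperature giving the weaker analyte its largest repeatable peak, whether cool or hot. Establish reporting limits there before releasing any lot.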